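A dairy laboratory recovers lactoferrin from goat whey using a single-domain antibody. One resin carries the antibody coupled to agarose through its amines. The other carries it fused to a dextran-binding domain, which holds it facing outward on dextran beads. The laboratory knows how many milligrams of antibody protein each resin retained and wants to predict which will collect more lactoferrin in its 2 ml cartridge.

Every captured lactoferrin sits on an antibody, so start by counting antibodies. A resin holding m mg/ml of a ligand of M kDa has a density D = 1,000 × m ÷ M, in nmol per ml of settled resin. For the fusion, M includes the anchor and linker.

Each ligand has s usable sites, here one, of which a fraction e works. Targets bound per millilitre therefore equal D × s × e. Converting to mass gives:

Capacity in mg/ml = D × s × e × target kDa ÷ 1,000.

Target mass and site number cancel when the resins are compared, leaving the density ratio multiplied by the efficiency ratio. Orientation improves efficiency, perhaps from 0.5 to 0.75. Density can differ much more, probably because anchors occupy bead surface. If the fusion saturates at a third of the density, it captures half as much despite its better presentation.

Choose the larger product. These efficiencies are guesses borrowed from streptavidin, so overload a cartridge, allow 30 minutes of contact, and subtract the lactoferrin in flow-through and washes from the input. Measure the eluate as well.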